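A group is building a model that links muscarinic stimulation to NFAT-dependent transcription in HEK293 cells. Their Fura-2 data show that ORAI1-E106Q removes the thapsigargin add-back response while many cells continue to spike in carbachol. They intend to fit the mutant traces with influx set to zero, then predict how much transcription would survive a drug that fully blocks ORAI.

The prediction depends on that zero, so begin with mass balance. Total cell Ca2+, C, follows dC/dt = J − E, where J is entry and E is extrusion. Sustained spiking requires average J to roughly match average E. A flat add-back only places J below detection. Forcing J to zero makes the fit shrink E too, producing a model cell that recycles Ca2+ almost perfectly and falsely resists the drug.

The zero must therefore come from an experiment. Record carbachol responses in control, mutant and ORAI triple-knockout cells together in 2 mM Ca2+, and challenge the mutant with 5 µM Gd3+. Fix ORAI influx at zero only for knockout and Gd3+ traces. If Gd3+ ends the mutant's spiking, fit a small positive J for it and label that value as inferred. Do not transfer it between cell types, since E106Q largely stops oscillations in HSG salivary cells.

Base the drug prediction on the zero-entry conditions, and measure NFAT translocation separately, because cells lacking ORAI1 can oscillate without moving NFAT into the nucleus.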